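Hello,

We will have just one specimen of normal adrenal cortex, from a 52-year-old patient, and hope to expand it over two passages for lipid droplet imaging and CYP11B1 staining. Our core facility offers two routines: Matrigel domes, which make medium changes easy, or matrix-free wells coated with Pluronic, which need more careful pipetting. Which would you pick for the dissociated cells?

Hello,

The convenience of the first routine comes from anchoring the cells, so consider whether yours need to move. Anchoring costs nothing if every organoid descends from one stem cell. If it is instead pieced together from many cells that seldom divide, restraining them probably impedes its formation.

Adult adrenal cortical cells piece their organoids together. Embedded in Matrigel, they take on adherent growth, and the majority are lost at passage. You would be saving effort at feeding while risking your only specimen. That loss hasn't been well quantified, but I wouldn't gamble on it.

Choose the coated wells, and let the cells assemble while floating. Ask the core for 24-well plates treated with 1.6% Pluronic F-127 for two hours at room temperature and washed twice in PBS. Seed about 30,000 cells in each well, directly in medium. At each three-day feed, let the aggregates settle and draw off liquid from above them. You should see organoids in the first week, and expansion lasts until about passage three, which covers your two passages.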